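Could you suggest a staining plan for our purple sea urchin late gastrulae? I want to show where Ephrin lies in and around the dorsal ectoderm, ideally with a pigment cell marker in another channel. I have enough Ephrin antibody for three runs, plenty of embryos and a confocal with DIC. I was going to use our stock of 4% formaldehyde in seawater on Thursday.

Change the fixative to PEM. Yours would give believable dorsal staining but lose the basal cytonemes, the tiny projections where most Ephrin signal resides. Formaldehyde in PBS and methanol have the same drawback.

1. Make fresh PEM fixative containing 4% formaldehyde, 100 mM PIPES (pH 6.8), 5 mM EGTA and 2 mM MgCl₂. It probably protects the projections by binding calcium and steadying their cytoskeleton.
2. Concentrate the embryos, withdraw all the seawater you can, and add at least 20 volumes. Let them settle for 20 minutes at room temperature.
3. Rehearse with phalloidin, using your seawater stock for comparison. PEM and the timing have worked in urchins, but the other conditions are general defaults. Look for long basal threads and an intact blastocoel, since good shape under DIC is insufficient. Test your pigment cell marker now too.
4. For the real run, wash gently in PBS, block, and stain for Ephrin and actin.
5. Image side views covering at least 15 µm of blastocoel, finding the basal surface by DIC. Ephrin threads should contain actin, while ventral cytonemes should lack Ephrin and serve as your negative control.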